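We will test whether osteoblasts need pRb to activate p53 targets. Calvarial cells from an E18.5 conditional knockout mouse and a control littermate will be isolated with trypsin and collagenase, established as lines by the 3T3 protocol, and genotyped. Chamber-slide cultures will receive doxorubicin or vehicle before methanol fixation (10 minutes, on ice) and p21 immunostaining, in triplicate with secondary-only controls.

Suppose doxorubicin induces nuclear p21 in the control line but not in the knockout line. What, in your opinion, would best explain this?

Your two lines differ in more than pRb, because each passes independently through immortalization. The 3T3 protocol selects mouse cells that escape senescence, usually by mutating p53 or losing p19Arf. Those routes don't cancel in your comparison. An Arf-deficient line can still induce p21 after doxorubicin, since DNA damage signals to p53 without Arf, whereas a p53-mutant line cannot. With one line per genotype, chance alone could give your result, and pRb loss may add pressure against p53 through deregulated E2F. Genotyping Rb would reveal none of this.

A true requirement for pRb is less plausible. It acts mainly downstream of p21, so Rb-deficient cells generally induce p21 after damage but fail to arrest properly.

I think the best explanation is that the knockout line lost p53 function during immortalization while the control retained it. Sequence Trp53 in both, and check p53 protein and Mdm2 induction. Abundant p53 in untreated cells would suggest a stabilized mutant. Then test your question in early-passage osteoblasts from several embryos, or delete Rb acutely with Cre in primary floxed cells. I would expect p21 induction to remain intact there.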